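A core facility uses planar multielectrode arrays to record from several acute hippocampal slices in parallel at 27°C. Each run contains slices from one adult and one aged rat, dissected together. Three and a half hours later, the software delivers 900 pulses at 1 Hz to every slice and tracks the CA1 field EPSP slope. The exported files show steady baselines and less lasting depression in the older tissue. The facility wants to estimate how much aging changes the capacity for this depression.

Comparing simultaneous recordings seems fair, but equal waiting does not give equal readiness. Write measured depression as D(t) = C × f(t), where C is capacity and f is the fraction expressible t hours after dissection. Then:

D_aged / D_adult = (C_aged / C_adult) × (f_aged / f_adult).

Because f rises over hours, and more slowly in aged slices, early runs can yield a ratio of one half despite equal capacities. The last factor cancels when both fractions approach one. So program trains for about 5–7 hours after dissection, and stagger pilot runs to verify that both curves have flattened.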